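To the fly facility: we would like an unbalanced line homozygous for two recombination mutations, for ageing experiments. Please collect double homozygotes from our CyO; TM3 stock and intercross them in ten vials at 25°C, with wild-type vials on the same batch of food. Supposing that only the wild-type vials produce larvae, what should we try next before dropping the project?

Bad food would be the obvious suspect, but thriving controls would dispose of that. What the ten vials would leave untested is their common parentage. Failure in animals obtained by one breeding route may belong partly to that route, even when the chromosomes used along the way are gone.

There is a precedent in nematodes. C. elegans mus-81; him-6 doubles from nT1-balanced parents leave no viable progeny, yet those from hT2-balanced parents hatch about 15–20% of their eggs and can found a line. Its cause is unknown, and we cannot say that CyO or TM3 does anything similar. Still, you might discard an obtainable strain.

We would next rebuild the genotype with different balancers, or recover it from unbalanced heterozygotes by genotyping. We would then attempt several generations of propagation and genotype the survivors. A continuing line would rule out complete lethality. Until that test, record only that homozygotes from the CyO; TM3 stock gave no larvae, and that the balancers may contribute.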